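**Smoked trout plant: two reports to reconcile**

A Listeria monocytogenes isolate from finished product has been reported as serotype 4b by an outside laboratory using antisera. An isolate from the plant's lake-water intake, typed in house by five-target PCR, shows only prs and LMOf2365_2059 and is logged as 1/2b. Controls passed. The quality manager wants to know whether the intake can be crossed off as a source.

**Cause:** The serotypes may actually match. A 4b clone, ST782, lacks LMOf2365_1900 and therefore mimics the 1/2b, 3b and 7 pattern. So do certain 1/2a strains that have dropped lmo0737 and picked up LMOf2365_2059. Either can turn up in surface water.

**Remedy:** Keep the intake under investigation. Skip retesting with fresh PCR reagents, which would faithfully detect the same genes. Sequence both isolates and compare their core genomes with each other and with serotyped references. Full O and H serology can also settle the intake isolate's serotype, although matching serotypes alone cannot prove a source.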